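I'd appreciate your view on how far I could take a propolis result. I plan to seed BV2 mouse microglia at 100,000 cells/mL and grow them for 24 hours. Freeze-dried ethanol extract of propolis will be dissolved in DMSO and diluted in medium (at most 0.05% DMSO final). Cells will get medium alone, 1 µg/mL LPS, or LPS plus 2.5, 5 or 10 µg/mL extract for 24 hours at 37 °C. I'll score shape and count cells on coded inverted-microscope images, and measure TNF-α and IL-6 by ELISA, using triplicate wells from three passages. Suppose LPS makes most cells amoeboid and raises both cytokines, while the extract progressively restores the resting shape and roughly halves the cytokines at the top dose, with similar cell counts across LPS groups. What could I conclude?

The extract wells contain DMSO, while the LPS-only wells apparently do not, so the first thing to weigh is whether the solvent could produce this pattern. It would have to change cell shape and halve cytokine output at no more than 0.05%. BV2 cells routinely tolerate 0.1% for 24 hours, and toxicity or marked shape changes generally need something nearer 1%, roughly twenty times your maximum. Injured cells would also tend to round up and detach, whereas yours would be regaining their resting shape with their numbers maintained. Matching DMSO across wells is easy, but the solvent is not a credible explanation for an effect this large.

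You could conclude that this propolis extract dampens LPS-induced inflammatory activation of BV2 cells, with a dose-dependent reduction in amoeboid morphology and about 50% less secreted TNF-α and IL-6 at 10 µg/mL. Similar counts mean that the fall in cytokines is not simply due to having fewer cells. Coded images protect the shape scoring from bias, and the ELISAs support it with an independent measurement. For the statistics, average the triplicate wells and treat the three passages as your replicates.

Because the extract and LPS are given together, describe the effect as limiting activation. Showing reversal would mean adding the extract after the cells had already responded. The result applies to this extract in a mouse cell line, and it does not yet identify the active compounds or demonstrate protection of neurons. To take it further, you could examine NF-κB nuclear translocation and cytokine mRNA, then confirm the effect in primary microglia.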